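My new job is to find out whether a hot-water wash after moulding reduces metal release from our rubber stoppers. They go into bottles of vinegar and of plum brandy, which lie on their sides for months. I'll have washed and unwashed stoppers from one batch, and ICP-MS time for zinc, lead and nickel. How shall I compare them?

I need an improvement that holds across two unlike uses. A test registers changes only in the fraction it can extract, and another solvent may reach a fraction that the treatment never touched.

By habit I'd choose 3% acetic acid. Zinc might fall, lead and nickel might look negligible throughout, and I'd declare success without knowing what happens in alcohol. Yet some elastomers give up far more of those two metals to 50% ethanol, for reasons still uncertain.

Acid isn't a safe worst case, so washed and unwashed stoppers will each be tested in both liquids. I'll use separate replicates, 2 mL per cm², ten days at 40 °C, and matching blanks. For each metal, I'll credit the wash only if the higher of the two results comes down, and then check that value against its limit.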